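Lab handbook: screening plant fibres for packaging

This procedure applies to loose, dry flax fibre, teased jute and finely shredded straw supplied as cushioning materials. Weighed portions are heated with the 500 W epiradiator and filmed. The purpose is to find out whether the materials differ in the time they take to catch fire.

Samples usually go straight onto the disc, but fuels this fine can ignite instantly there, making different materials look identical.

1. Rest the fibres on wire mesh about 1 cm above the disc to slow their heating.
2. Check for 370–400 °C at the mesh beforehand, because that gives grass leaves a measurable wait of around 1–4 s.
3. Try your finest and coarsest materials first, since these settings are unproven for fibres. Widen the gap if ignition is immediate, and narrow it if they only smoulder.
4. Secure the chosen height so that all times are comparable.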